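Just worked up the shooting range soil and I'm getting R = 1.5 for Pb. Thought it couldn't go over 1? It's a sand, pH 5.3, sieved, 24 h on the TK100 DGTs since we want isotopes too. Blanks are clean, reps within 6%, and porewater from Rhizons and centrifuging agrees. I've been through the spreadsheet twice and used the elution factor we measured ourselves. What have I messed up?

Probably nothing. R shouldn't exceed about 1 if the sampler only removes Pb, but TK100 releases protons as it binds cations. In a weakly buffered sand, that probably frees sorbed Pb at the window.

Deploy Chelex and TK100 side by side. If Chelex is clearly lower, use it for R, and compare pH at the sampler face with bulk soil to test the cause. Meanwhile, treat 1.5 as an upper bound, as no fixed correction works. Your isotope ratios are probably fine, but check them against Chelex, since bullet and native Pb may differ.

If both read high, check the diffusion coefficient and temperature, the thickness including the filter, and the window area (soil holders are typically 2.54 cm², solution ones 3.14). Test three devices in a stirred, measured Pb solution held near pH 5.3, and recalibrate if they read high.

If they read true, suspect the porewater. Corroding bullet fragments can keep raising dissolved Pb, and unacidified samples lose it. Equilibrate longer and sample at the same wetness before and after deployment, acidifying immediately.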